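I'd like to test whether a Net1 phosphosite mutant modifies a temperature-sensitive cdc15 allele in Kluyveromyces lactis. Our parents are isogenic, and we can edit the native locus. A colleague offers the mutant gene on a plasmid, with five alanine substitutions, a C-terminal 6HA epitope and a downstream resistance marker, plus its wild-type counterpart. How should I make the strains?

Plasmid copy number needn't trouble you, since you can edit the chromosome. Look instead at the extra residues travelling with your mutation. Extensions can disrupt a protein's partnerships or start new ones. In yeast overexpression screens, a foreign tail or detection tag can make a protein rescue a defect that its normal form cannot.

HA is such an extension, so you might attribute its influence, in either direction, to phosphorylation. That is only a suspicion in your species. In budding yeast, however, net1-6cdk-TEV-9Myc reportedly worsens cdc15-2 while untagged net1-6cdk suppresses it, by an unknown mechanism. A tagged wild type can't exclude effects needing both changes.

Use the plasmid purely as a PCR template. Transfer the five substitutions scarlessly, leaving HA and the marker behind. Sequence the whole gene through its native stop, then cross, following the allele by PCR or sequencing.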